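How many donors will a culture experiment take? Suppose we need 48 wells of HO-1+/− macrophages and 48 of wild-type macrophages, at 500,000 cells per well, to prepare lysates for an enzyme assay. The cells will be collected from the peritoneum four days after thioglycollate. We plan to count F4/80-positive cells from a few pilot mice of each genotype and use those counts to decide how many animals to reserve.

Begin with what produces the count. The macrophages present on day 4 are those there initially, plus those that arrived or arose by division, minus those that left or died. Lavage recovers some fraction of them.

Many combinations of those terms give the same total, so the total cannot be worked backward to a migration rate. This matters when someone takes a normal count to mean normal movement: HO-1+/− mice have counts comparable to wild type, although their macrophages migrate less in transwells. A question about migration would call for a four-hour LPS challenge and a transwell on unexposed cells.

Here the cells are wanted for lysates, and the recoverable total is exactly the quantity needed. The calculation follows from the plain count.

1. Elicit and lavage the pilot mice just as the donors will be treated. Multiply live-cell concentration by recovered volume and by the F4/80-positive fraction. Call the average per mouse Y.
2. Plate a known number of macrophages and measure the fraction, f, remaining after adherence and washing. Each mouse then supplies Y × f usable cells.
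3. Multiply the number of wells by the cells per well to get the demand, D. Here that is 48 × 500,000, or 24 million per genotype.
4. Add a reserve for variable harvests. Allowing 20% raises the target to 28.8 million.
5. Set supply equal to the target. The number of mice is 1.2 × D / (Y × f), rounded up, calculated separately for each genotype.

If Y were 8 million and f were 0.6, each donor would supply 4.8 million cells, and 28.8 divided by 4.8 gives six mice per genotype for one preparation.

No term in this formula depends on how quickly the cells reached the cavity. Take the ordinary day-4 counts and reserve the animals from them.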